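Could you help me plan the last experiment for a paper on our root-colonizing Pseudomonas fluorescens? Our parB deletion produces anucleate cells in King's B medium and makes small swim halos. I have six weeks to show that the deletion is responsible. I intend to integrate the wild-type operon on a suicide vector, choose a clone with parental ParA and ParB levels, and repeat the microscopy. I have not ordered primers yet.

Normal-looking ParA and ParB bands do not guarantee that chromosomes segregate properly. In P. aeruginosa parB mutants, a single-crossover integrant can pass that check and retain both anucleate cells and poor motility, while repair of the native locus restores them. This rests on one allele and background, and your species may be more tolerant, but plan for full repair now.

1. Put sacB in the vector, with homology on both sides of the deletion.
2. Freeze the integrant as an intermediate, and continue even if it looks defective.
3. Counterselect on sucrose. Excision can leave either allele, so use PCR and sequencing to find wild-type clones without vector or duplication.
4. Sample parent, mutant, integrant and revertant during exponential growth in King's B, counting at least 5,000 cells to support full rescue.
5. Assay swimming and swarming individually, blot both partners, and inspect ParB foci by immunofluorescence.

A recovered revertant lets you attribute the defects to the replaced region, although effects on ParA or neighboring genes remain possible. A defective one justifies searching for secondary mutations.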